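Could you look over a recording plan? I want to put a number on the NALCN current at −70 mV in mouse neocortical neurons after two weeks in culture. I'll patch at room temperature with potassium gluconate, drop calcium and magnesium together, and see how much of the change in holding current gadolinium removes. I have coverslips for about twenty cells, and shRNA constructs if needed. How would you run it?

Record the response across voltages in every cell. In these cultures, the Gd³⁺-sensitive response to low divalents reverses near −60 mV, far from NALCN's 0 mV. Your holding potential is close to that reversal, so a small shift would not show that NALCN is small. An outward current that Gd³⁺ also blocks may be masking it, although neither component has been identified.

1. Keep 1 µM TTX in all solutions. Without it, voltage-gated sodium channels carry about nine-tenths of the net low-divalent response at −70 mV.
2. Hold at −70 mV, give 50 ms steps between −100 and −50 mV, and average the last 5 ms of each.
3. Run the steps in 1.1 mM each of Ca²⁺ and Mg²⁺, then in 0.2 mM each. Repeat both in 10 µM Gd³⁺.
4. Calculate D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)].
5. Treat reversal well below 0 mV, or time-dependent outward current, as a mixed response. In that case, start from −100 mV, where contamination appears minimal. With NALCN reversing at 0 mV, the estimate at −70 mV is 0.7 × D(−100).
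6. Check that D(V) divided by driving force plateaus at the most negative steps, and that inward current doesn't decay during them.

Even if both checks pass, the estimate is not an upper bound. Other inward currents would inflate it, while a conductance that falls with hyperpolarization would make it too low. Watch your seals, since leak through a weak seal also grows in low Ca²⁺ and is blocked by Gd³⁺, and use NALCN knockdown to confirm the channel.

If D(V) turns out linear and heads to zero near 0 mV, use the resting measurement. Otherwise, report the net current at −70 mV beside the scaled estimate, and call that estimate unresolved if either check fails.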